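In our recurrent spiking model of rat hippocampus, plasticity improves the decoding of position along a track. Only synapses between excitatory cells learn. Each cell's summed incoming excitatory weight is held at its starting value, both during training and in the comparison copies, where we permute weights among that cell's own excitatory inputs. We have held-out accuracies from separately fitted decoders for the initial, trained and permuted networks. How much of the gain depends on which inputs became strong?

A cell's average recurrent drive comes from its incoming weights multiplied by presynaptic firing rates. Permutation misleads when learning changes overall balance and fits inhibition to each cell, because moving weights between cells then leaves some under-inhibited. That situation calls for a never-trained network set to the final balance.

Here, however, each cell keeps its excitatory total in all three networks, and its inhibitory weights never change. The ratio g of inhibitory to excitatory strength is constant, so g_trained/g_initial = 1. A balance-matched random network would just be another initial network, and permuting cannot give a cell someone else's total.

The ordinary comparison therefore applies. Training changes how unequal a cell's weights are and which partners get the large ones. Permutation retains the inequality and erases the choice of partners. Subtracting isolates the effect of that choice, and dividing by the whole gain gives

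share = (trained − permuted) / (trained − initial).

Average over permutations and give an interval across seeds. A share near one means that the improved position decoding depends on which inputs were strengthened.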